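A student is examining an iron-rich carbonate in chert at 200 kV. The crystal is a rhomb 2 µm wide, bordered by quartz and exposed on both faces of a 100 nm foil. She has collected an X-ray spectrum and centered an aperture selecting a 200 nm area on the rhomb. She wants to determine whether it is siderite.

**1. What is the standard approach, and when does it fail?**

One normally records low-dose patterns and indexes them directly. This falls short for nanocrystals buried in quartz, because the host dominates and contributes double-diffraction spots. In that situation, one lets the beam amorphize the more sensitive quartz before collecting the pattern to index.

**2. Does that difficulty affect this rhomb?**

It does not. The crystal reaches both foil surfaces and is ten times wider than the selected area, so the electrons forming the pattern cross only carbonate. There are no quartz reflections to remove, and deliberate irradiation would merely risk decomposing the crystal.

**3. How should she identify it?**

She should proceed normally, calibrating on neighboring quartz at 4.26 and 3.34 Å, then recording low-dose patterns from the rhomb's center at several orientations. Using d = 1/|g|, where g is the measured reciprocal lattice vector, she should seek siderite's 3.59, 2.79, 2.35 and 1.73 Å spacings and check the angles. Her spectrum should confirm that iron is the dominant metal, since related carbonates have similar spacings.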